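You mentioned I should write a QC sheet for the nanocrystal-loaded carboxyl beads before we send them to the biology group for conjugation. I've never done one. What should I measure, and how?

Keep it to one page covering size, fluorescence, leakage, concentration and coupling capacity, using the unloaded beads as your control. Give each a method, result and acceptance limit, provisional until you have three good batches.

Measure size by DLS for submicron beads (three runs, aiming for a PDI below 0.1), or by microscopy for larger ones. Record the emission peak, width and brightness at fixed settings against a stable standard. For micron beads, flow cytometry adds brightness CV and singlet fraction, ideally above 90%.

To test leakage, take an aliquot through the biologists' activation and coupling buffers, pellet it, and read both the supernatant and resuspended beads. A fluorescent, bead-free supernatant means leakage, while dimmer beads alone suggest quenching. Get concentration by counting or by drying and weighing a water-washed aliquot.

Oleate-capped nanocrystals can collect at the surface and probably block carboxyls, so titration or unloaded bead values can overstate capacity. Couple excess N-APPA, a cleavable reporter, to 5 mg of loaded beads with EDC/sulfo-NHS. Wash, cleave with 4 mM TCEP for 45 minutes, pellet and read the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Report nmol/mg as a ceiling for biomolecules.

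Then try coupling streptavidin with and without EDC, and detect it with fluorescent biotin in a separate colour. The difference indicates covalent coupling. Zeta potential in 1 mM KCl near pH 7, typically more negative than −30 mV, is a useful supporting check but can miss lost capacity.

Head the sheet with the lot, date, nanocrystal material, hazards and storage conditions (dark, 2 to 8 °C, never frozen). List all buffer additives, since Tris, BSA and azide interfere with coupling, and keep an aliquot for comparison.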